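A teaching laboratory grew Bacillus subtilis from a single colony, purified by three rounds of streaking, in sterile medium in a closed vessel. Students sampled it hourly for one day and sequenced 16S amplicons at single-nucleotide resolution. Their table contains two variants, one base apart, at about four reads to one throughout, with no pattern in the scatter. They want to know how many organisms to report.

Start from how the reads arise. Let strain i have abundance Nᵢ and carry aᵢ copies of variant A and bᵢ copies of variant B. With equal amplification, the expected read ratio is

R = (Σ aᵢNᵢ) / (Σ bᵢNᵢ).

In a mixed community, R can stay constant because the variants share cells or because separate organisms keep pace with each other. It can also drift when strains carry both variants in different proportions. The ratio then cannot decide the matter, and one must classify the sequences and search whole genomes.

This vessel, however, was seeded with one purified clone. Each sum has a single term, so

R = aN / (bN) = a/b.

Abundance cancels, and there is no second organism to keep pace with the first. Among n reads of the pair, the fraction belonging to A should scatter around p = a/(a + b), with a counting standard deviation of √[p(1 − p)/n].

The ordinary reading of the steady ratio therefore holds. Add the two rows and report one organism with two versions of its 16S gene.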